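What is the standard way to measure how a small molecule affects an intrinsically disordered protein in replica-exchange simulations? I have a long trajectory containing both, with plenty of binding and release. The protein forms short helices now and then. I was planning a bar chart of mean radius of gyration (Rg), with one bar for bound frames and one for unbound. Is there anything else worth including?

Add a third bar, from a separate simulation with no ligand, and measure against that one. Match the force field, box and temperature ladder, and run for a comparable time.

In principle, unbound frames in a large, fully equilibrated box reproduce this apo ensemble. In practice they can come out about an ångström larger, and ordinary convergence tests may not warn you. Your two bars would then suggest compaction even if the bound protein were exactly its normal size. Evidence on how general this is remains thin, so let your chart tell you.

Bound minus apo gives the change in the bound ensemble, with error √(σ_bound² + σ_apo²) from block averaging. Unbound minus apo gives the baseline mismatch. If that is about as large as your original gap, the gap does not demonstrate compaction. Independent repeats can test whether it lasts.

Also draw two-dimensional free-energy surfaces over Rg and helical content for bound and apo. Compare the population of the compact helical region using several boundaries. A ligand can enrich that region while leaving the bars level.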